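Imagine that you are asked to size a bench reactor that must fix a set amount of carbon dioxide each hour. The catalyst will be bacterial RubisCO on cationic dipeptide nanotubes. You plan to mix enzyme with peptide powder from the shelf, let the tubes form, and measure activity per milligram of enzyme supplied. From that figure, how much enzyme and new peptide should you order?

The arithmetic is easy: divide the target rate by the activity recovered per milligram supplied. But will that denominator hold when your order arrives?

With this preparation, it may well fall. Some such peptides inhibit bacterial RubisCO when they are fresh and unassembled. An old jar can already contain nanotubes and typically performs better, so your pilot may flatter the process. If new powder gives half the activity, your reactor delivers half its target.

Isolated nanotubes have little apparent effect on the enzyme, and that gives us our way forward. Let the peptide assemble alone at pH 8 for 64–72 hours. Sediment it at 418,000 g for an hour in the cold, pour off the liquid, and resuspend in fresh buffer. Now offer up to 1 mg/mL enzyme to about 0.8 mg/mL scaffold, leave it for 16–20 hours at 4 °C, and collect it again.

For a rough budget, assume that half to four-fifths of the free activity survives. Then assay material made this way, and base your order on that number.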